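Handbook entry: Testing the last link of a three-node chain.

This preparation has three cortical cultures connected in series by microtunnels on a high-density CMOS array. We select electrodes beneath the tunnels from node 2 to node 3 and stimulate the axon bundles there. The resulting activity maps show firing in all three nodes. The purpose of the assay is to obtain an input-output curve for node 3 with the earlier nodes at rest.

The stimulation sites lie in tunnels that open into node 2, so any drug placed there may reach the very axons being tested. Tetrodotoxin could therefore flatten the curve and make a healthy link look weak.

1. Acquire the curve before treatment and after a mock exchange, to separate handling effects from drug effects.
2. Treat nodes 1 and 2 with CPP and CNQX at 50 µM apiece. This is the decisive choice, because it prevents backward spikes from spreading through excitatory synapses and leaves tunnel conduction intact.
3. Maintain node 3 about 2 mm above the other fluid levels, giving roughly 20 Pa against drug entry. Measure heights, since equal volumes can stand at different levels.
4. Let the chip recover for 20 minutes, because pipetting alters activity.
5. Reacquire the curve from spikes at 10–300 ms. Scattered upstream spikes are acceptable, since intrinsic and directly evoked firing survive blockade.
6. Validate each layout, as support comes from a single device design. Upstream bursts must cease while node 3 keeps responding. Investigate leakage if it weakens.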